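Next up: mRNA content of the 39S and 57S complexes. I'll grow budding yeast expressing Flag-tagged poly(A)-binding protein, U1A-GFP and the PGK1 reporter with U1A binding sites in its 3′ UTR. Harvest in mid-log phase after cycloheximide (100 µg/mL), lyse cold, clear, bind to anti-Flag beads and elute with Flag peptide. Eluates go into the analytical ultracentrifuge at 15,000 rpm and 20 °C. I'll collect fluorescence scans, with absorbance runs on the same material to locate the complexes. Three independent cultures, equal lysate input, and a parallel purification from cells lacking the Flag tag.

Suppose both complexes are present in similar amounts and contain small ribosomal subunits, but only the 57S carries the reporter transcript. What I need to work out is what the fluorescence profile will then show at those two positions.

Let's follow what each detector sees. Absorbance mostly reports ribosomal RNA, so we see both complexes. Fluorescence reports U1A-GFP, which should travel with a complex only when the reporter is aboard.

Could U1A-GFP also stick to small subunits or other RNAs? It is an RNA-binding protein, and the strain without Flag would not reveal this, because it loses the complexes altogether. But U1A prefers its hairpin by orders of magnitude, and washing the beads removes most free and weakly bound protein. To give comparable peaks, nonspecific binding would have to survive washing and dilution and rival the specific signal. Ribosomes greatly outnumber the reporter, so we might get a little background, but a matching 39S peak is unlikely. A Flag-tagged strain with U1A-GFP and no binding sites would measure that background.

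Could our handling remove the real signal? Cycloheximide holds elongating ribosomes in place, and the beads and Flag peptide act on the bait. None should disturb the U1A interaction or fluoresce appreciably at GFP wavelengths, and the label adds little mass to a particle this large. The more relevant step is spending a few hours at 20 °C, when some U1A could dissociate or trace nuclease could clip the 3′ UTR. We would need to lose most of the label to erase the peak, which is unlikely with tight binding and a clean eluate. Released label would also sediment slowly, well away from 39S.

So, once we convert the scans to a sedimentation distribution, we expect a fluorescence peak at about 57S and little or nothing above background at 39S, even though absorbance shows both. We may also see free label at low S and reporter-bearing ribosomes at higher S, while the purification without Flag should be nearly blank. The dark 39S position tells us that it lacks this reporter, though it could still contain other mRNAs.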